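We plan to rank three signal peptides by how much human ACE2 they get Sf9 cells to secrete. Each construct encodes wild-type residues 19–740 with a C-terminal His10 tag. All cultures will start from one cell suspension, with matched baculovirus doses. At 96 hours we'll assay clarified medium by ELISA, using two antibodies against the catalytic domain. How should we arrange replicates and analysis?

**Best answer:** Unequal starting cultures are the obvious concern, but your shared suspension and matched doses address that. You also have an active enzyme incubating for days, so its surroundings, and the enzyme itself, may change before you measure. That biases a result when the assay distinguishes the original form from the altered one.

Nickel purification does distinguish them. ACE2 is a zinc carboxypeptidase that probably clips off its own C-terminal tag in culture, giving poor recovery despite normal secretion. People purifying it for binding use T371W and get about 10 mg/L, since EDTA protection gives 1 mg/L or less.

Your protein may well lose its tag too, but both antibodies bind far from that end and count it either way. Keep the constructs and medium as planned. Run all three together on at least three separate occasions, read dilutions within the standard curve, and average duplicate wells. Then compare log concentrations, treating each run as a block.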